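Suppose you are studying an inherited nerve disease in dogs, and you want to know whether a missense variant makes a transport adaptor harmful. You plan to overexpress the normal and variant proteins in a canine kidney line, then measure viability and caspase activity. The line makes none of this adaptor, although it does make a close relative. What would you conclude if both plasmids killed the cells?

You could not call the variant benign. In human HeLa cells, overexpressed wild-type JIP3 kills in a way that depends on its paralog JIP4, masking a harmful variant. In your dog cells that is a risk to test. Blot for the paralog, then compare empty vector, wild type and variant under control and paralog siRNA, each against vector given the same siRNA. If only wild type is rescued at matched expression, and a second siRNA agrees, you have support for a toxic gain of function. If both respond alike or vector cells sicken, move to inducible or endogenous expression.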